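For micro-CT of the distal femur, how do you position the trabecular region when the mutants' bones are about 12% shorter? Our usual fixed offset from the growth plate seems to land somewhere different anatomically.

Scale both the offset and the region's length to each femur's length, since a fixed offset puts you relatively further into the shaft of a short bone, where trabeculae are sparser.

Measure each femur with callipers or on the scout view, and convert your usual settings to percentages of mean control length. For example, a 0.5 mm offset and 1.5 mm region in a 16 mm femur become 0.44 mm and 1.32 mm in one that is 12% shorter. Align the long axes first, use the same growth plate landmark throughout, and keep voxel size and threshold constant.

Check a few mutants in longitudinal view to confirm that the region still clears the primary spongiosa, because growth plate defects don't always shorten bones proportionally. If it doesn't, start where the primary spongiosa ends in both genotypes. Plotting BV/TV slice by slice against relative position will show whether any difference depends on placement.

Report bone length and the placement rule, and compare BV/TV and trabecular thickness, number and separation, since raw bone volume depends on region size.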